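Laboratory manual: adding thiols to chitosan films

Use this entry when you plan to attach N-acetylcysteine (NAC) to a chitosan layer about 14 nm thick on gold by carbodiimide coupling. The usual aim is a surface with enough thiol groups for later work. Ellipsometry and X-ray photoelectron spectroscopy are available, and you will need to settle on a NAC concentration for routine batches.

1. Start with 4 mg/mL NAC, 0.2 M EDC and 0.05 M sulfo-NHS in 0.1 M MES, pH 6.5, for 1 h at 37 °C. Loading is modest, around 0.4 atomic percent sulfur, but the film is preserved.

2. Process a buffer-only chip and an EDC/sulfo-NHS chip alongside. The first sets your minimum thickness. The second shows the roughly 3 nm that the reagents add, which may offset some loss.

3. Discard any preparation thinner than the buffer-only chip. Never skip this measurement: films thin throughout 8–20 mg/mL, and at 8 mg/mL sulfur gives no warning.

4. Discard preparations with a 162 eV peak or clearly more gold than low-NAC films show. At 12–20 mg/mL, sulfur at least doubles and about half is metal-bound, which points to probable coating loss. Picking the strongest sulfur signal would select these films.

5. Read loading at 164–165 eV, where free thiol appears, because MES residue near 168 eV can inflate the total.

6. Among the preparations that passed, adopt the one with the most free thiol.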